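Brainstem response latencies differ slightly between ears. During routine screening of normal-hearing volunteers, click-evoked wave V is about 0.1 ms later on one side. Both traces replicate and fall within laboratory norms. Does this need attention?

No, a wave V difference of 0.1 ms between ears is normal. It is about the size of ordinary test-retest variation, and moving the cursor slightly on a rounded peak can produce as much. Interaural differences usually attract attention only beyond about 0.3 to 0.4 ms, depending on the laboratory's criterion.

With normal hearing, replicable traces and both latencies within your norms, there is no reason to repeat the test or refer. Record the two latencies and their difference, mark the result as within normal limits, and carry on with the screening.

For consistency across volunteers, use the same peak-picking rule in both ears, particularly when waves IV and V merge, since choosing the peak on one side and the shoulder on the other can create an apparent asymmetry.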